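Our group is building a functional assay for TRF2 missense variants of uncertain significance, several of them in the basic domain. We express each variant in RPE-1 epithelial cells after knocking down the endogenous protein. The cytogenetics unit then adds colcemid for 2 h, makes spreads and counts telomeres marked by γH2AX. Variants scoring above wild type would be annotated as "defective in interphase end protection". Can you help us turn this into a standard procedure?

Add a direct count of untreated interphase nuclei for every variant before assigning any annotation. Your spreads stand in for interphase only if telomeres withstand about four hours of arrest, as they normally do. A single TRF2 substitution can apparently shorten this interval, so a variant that works properly in interphase could receive the wrong label.

1. Run control, knockdown-plus-vector and wild-type rescue cells with the variants. Accept a batch only if knockdown increases nuclear foci and rescue suppresses them.
2. Score 45 nuclei, 15 spreads after 2 h of 100 ng/mL colcemid and 30 spreads after 24 h, in each of three biological replicates.
3. Calculate variant mean minus wild-type rescue mean separately for each preparation and replicate.
4. Annotate an interphase defect only when nuclei show an excess. Record normal nuclei with a 2 h excess as accelerated mitotic deprotection, and an excess confined to 24 h as requiring prolonged arrest.

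Early onset has been inferred from fixed fibroblasts expressing ectopic TRF2, so check it in RPE-1 by scoring G2 cells and shorter arrests.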